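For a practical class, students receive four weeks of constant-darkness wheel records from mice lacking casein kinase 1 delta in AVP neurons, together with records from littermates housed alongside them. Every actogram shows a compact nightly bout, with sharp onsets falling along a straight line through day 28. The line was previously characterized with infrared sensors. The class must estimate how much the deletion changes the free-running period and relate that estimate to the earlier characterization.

Estimate one period per mouse from the full record and compare the genotypes in the usual way.

**Why is the full record suitable here?**

All the animals keep a strong, steady rhythm to the last day. Pooling becomes misleading when a rhythm fades partway through. That can happen with Bmal1 deletion in AVP neurons, where wheel rhythms mostly disappear after about 10–20 dark days although weak home-cage rhythms usually survive. These actograms show no such decline, so no extra cohort or separate persistence analysis is needed.

**How is the effect calculated?**

Run a chi-square periodogram for each mouse and take its main significant circadian peak as the period. Subtract the control mean from the mutant mean and give a 95% confidence interval, treating each mouse as one observation.

**Can the effect be compared with the infrared result?**

Yes, it can. In this robustly rhythmic mutant, expect a lengthening of somewhat under an hour with either instrument. Results are not uniform across laboratories, so check the agreement by setting the two mutant-minus-control differences side by side.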